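Seeing that the enzyme SOD1 stops aggregating once its copper and zinc are restored, a hasty reader would give the metals all the credit. But restoring them can also oxidize cysteines, which may contribute to the effect. Tests of metal content and activity miss this.

Likewise, losing the methyl signals from an NMR spectrum seems to prove that hot thiolate has simply uncapped a biaryl's two sulfurs. It may have removed one sulfur and closed a ring. In each case, an extra reaction hides behind the expected sign of success.

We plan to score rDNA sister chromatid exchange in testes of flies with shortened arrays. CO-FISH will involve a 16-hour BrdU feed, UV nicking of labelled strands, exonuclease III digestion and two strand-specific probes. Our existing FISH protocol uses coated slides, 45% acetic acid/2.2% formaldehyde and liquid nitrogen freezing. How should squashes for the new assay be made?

Any potent treatment before the readout may modify more than intended, while still delivering a convincing result. For us, that treatment is acid fixation, and the reassuring sign is bright hybridization. The hidden reaction is probably DNA breakage, which lets exonuclease remove unlabelled strands as well. Probe can then bind the wrong sister, inventing exchanges or covering real ones.

Do not carry over the 45% fixative, which can produce BrdU-independent signal within minutes. The replacement below comes from practical experience and is not a proven optimum.

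1. Swell testes in 0.5% sodium citrate for 5–10 minutes.
2. Fix in 13% acetic acid/4% formaldehyde for 4–5 minutes, then squash and freeze.
3. Process unlabelled testes identically. They should give essentially no signal.
4. If they hybridize, try less acid until they are blank and the spreads remain readable.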